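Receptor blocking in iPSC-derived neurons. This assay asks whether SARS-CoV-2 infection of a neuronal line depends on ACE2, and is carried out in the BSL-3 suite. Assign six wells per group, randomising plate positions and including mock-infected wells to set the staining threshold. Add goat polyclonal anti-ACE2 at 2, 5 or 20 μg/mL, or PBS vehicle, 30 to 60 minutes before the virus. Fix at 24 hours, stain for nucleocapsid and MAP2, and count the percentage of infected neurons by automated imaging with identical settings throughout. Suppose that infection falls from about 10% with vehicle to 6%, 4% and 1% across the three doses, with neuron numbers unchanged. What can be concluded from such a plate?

Infection falls by 40%, 60% and 90% as the antibody dose rises. Stable neuron numbers argue against selective cell loss, and randomised positions with a fixed threshold make plate or imaging effects unlikely.

The main alternative arises because PBS does not control for goat IgG or anything in its formulation. To explain the result, these would have to suppress infection by 40% at only 2 μg/mL and tenfold at 20 μg/mL without killing neurons. Purified irrelevant IgG rarely does anything comparable at these concentrations, whereas blocking an established viral receptor readily would. A preservative such as azide would matter only if present in the stock, which the datasheet will settle. Nonspecific inhibition is therefore an unlikely explanation, although this plate does not formally exclude it.

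The plate supports the conclusion that most infection of these neurons over 24 hours depends on ACE2. Matched normal goat IgG at 20 μg/mL would confirm specificity and would be expected to leave infection near 10%. The remaining 1% is not evidence of a second receptor, since the response has not plateaued and blockade may be incomplete.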